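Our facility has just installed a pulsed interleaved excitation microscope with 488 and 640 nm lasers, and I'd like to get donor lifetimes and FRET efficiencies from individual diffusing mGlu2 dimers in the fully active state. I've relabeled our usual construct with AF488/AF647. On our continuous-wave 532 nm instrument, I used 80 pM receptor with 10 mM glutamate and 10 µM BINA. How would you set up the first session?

Bring BINA down to 1 µM and leave the receptor and glutamate as they are. Your old dose can swamp bursts because BINA adds background fluorescence at 488 nm, and pulsing the laser does not remove that. In saturating glutamate, 1 µM should give recognizable bursts from fully reoriented receptors. Since the background was described on just one setup, without numbers, begin with protein-free samples containing and lacking BINA. Then use your old instrument and a green-excited reorientation sensor to verify that lowering the dose leaves the active fraction unchanged.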